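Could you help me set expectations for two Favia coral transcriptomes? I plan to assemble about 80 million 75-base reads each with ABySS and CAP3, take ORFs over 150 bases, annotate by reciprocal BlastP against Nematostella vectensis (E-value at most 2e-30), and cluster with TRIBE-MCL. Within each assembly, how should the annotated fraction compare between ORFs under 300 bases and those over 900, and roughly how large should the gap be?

Expect the long ORFs to be annotated far more often in both assemblies. As rough estimates, a few percent or less of ORFs under 300 bases will pass, against about 50 to 80 percent of those over 900, a gap of tenfold or more. Requiring strict one-to-one best hits would pull both figures down.

The main reason is your cutoff. An E-value of 2e-30 requires roughly 125 to 130 bits, and even a perfect match earns only about two bits per residue. A 50-residue ORF essentially cannot pass, and one near 100 residues needs around 60 to 70 percent identity throughout. A protein of 300 residues or more can pass at about 30 to 40 percent identity.

The short class will also contain many chance reading frames, pieces of untranslated regions and gene fragments that lose the reciprocal match to a longer contig. ORFs over 900 bases are nearly all real coding sequence.

Using an anemone as the reference will cost you some coral-specific and fast-evolving genes, but it will not alter this comparison. Most long, conserved coral proteins have recognisable Nematostella counterparts. A stony coral reference would raise both fractions, yet the shortest ORFs would still be unable to reach the threshold, and spurious ones would still match nothing.

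TRIBE-MCL only groups the sequences afterwards, so the gap is already set at the BlastP step.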